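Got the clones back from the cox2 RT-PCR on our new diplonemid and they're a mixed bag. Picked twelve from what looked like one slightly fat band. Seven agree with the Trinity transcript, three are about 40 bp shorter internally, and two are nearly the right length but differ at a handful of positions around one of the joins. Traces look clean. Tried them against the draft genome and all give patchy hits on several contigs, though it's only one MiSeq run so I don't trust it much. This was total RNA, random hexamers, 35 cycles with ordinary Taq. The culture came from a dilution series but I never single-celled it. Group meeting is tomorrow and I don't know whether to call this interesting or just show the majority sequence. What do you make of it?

I'd show the majority sequence as your working cox2 and call the other five possible processing variants. Patchy genomic hits are expected, since diplonemid mitochondrial genes are split into modules on separate chromosomes, then trans-spliced and edited.

Tonight, align all twelve and mark the joins.

- If the three short clones lack the same block, bounded by joins, suspect a skipped module or missing U-tract. Check the reading frame. Endpoints in short direct repeats would favour template switching during RT or PCR.
- If the other two differ in T-run length or by clustered A/G and C/T changes, incomplete or variable editing is likeliest. Taq can slip in homopolymers, but its substitutions should be scattered.
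- If they also share synonymous changes elsewhere, consider a second strain. Look for those in the raw DNA reads, and single-cell the culture if they're there.

The quickest test is to search your raw RNA reads for each variant junction, since Trinity can drop minor forms. Support there would justify calling them interesting tomorrow, whereas matching clones from one PCR could share an early error.

Afterwards, repeat from two independent RT reactions with a proofreading enzyme and about 25 cycles. Resolve the products on 2.5 to 3% agarose and sequence them. Include oligo(dT) priming for comparison, as hexamers also capture immature transcripts.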